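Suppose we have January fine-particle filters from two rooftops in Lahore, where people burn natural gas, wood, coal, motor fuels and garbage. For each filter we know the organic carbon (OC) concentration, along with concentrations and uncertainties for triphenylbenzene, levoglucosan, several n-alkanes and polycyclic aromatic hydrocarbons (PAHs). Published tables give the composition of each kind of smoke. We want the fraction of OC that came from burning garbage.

Emissions add, so marker i follows C_i = Σ_j F_ij S_j, with F the marker-to-OC ratio and S each source's OC. Delete gas, and replacing its contribution to a PAH requires extra garbage OC of about S_gas × F_gas/F_garbage. For PAH-rich gas, that ratio is large. Weighted least squares compromises among markers, so triphenylbenzene only partly resists. Dropping a percent or two of OC can thus raise garbage around 1.5-fold and reduce unapportioned OC at nearly unchanged R². Therefore fit gas in the base run. The magnitude is poorly established, so measure yours by refitting without it.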